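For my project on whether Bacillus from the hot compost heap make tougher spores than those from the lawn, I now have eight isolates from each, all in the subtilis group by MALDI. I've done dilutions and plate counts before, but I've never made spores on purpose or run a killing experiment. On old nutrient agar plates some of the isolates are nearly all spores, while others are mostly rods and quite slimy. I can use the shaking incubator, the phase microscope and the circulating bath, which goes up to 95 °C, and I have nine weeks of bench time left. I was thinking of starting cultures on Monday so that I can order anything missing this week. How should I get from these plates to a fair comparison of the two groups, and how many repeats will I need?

Make and clean all the spores under identical conditions, then compare D-values (minutes per tenfold kill) using three independent batches per isolate. Your sample size is eight per group, so extra repeats add little, and only a fairly large difference will show.

1. On Monday, streak for single colonies, then freeze glycerol stocks. Order ingredients for Schaeffer's sporulation medium, including manganese, plus Nycodenz, thin-walled tubes and about 800 plates. Patchy sporulation on nutrient agar is common, so keep the slimy isolates.
2. In week two, shake 25 mL cultures in 250 mL flasks at 37 °C and 200 rpm for three days, aiming for 90% phase-bright spores. If some lag, try the same medium as agar, and switch everything if it works better, since sporulation conditions affect resistance.
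3. Using a centrifuge, wash four or five times in cold sterile water. Dirtier preparations can survive wet heat better, especially from agar, so slimy or poorly sporulating isolates could look falsely tough. Check under phase for rods and debris, and for clumps, which mimic resistance. If some stay dirty, spin every preparation through 50% Nycodenz (16,000 × g, ten minutes) and wash the pelleted spores four times. Refrigerate every batch for a week.
4. Pilot two isolates per group. Dilute to about 100 million spores per mL, heat at 80 °C for ten minutes to kill rods, and count that as time zero. Try 0, 5, 10, 20, 40 and 80 minutes at 95 °C, using separate sealed, submerged 100 µL portions and cooling on ice. Drop to 90 °C if they die too fast, or extend the times if they barely die.
5. In weeks four to seven, run the three batches, mixing compost and lawn isolates in every session. Spotting 10 µL drops saves plates, and well-dried agar at 30 °C limits spreading. Count the next morning and recheck at 48 hours.
6. Fit log survivors against time, average log D for each isolate, and compare the eight against eight with Welch's t-test. If curves bend, use the time to a three-log drop for all isolates instead.

That leaves two weeks for reruns. If time gets tight, drop to two batches and keep all sixteen isolates.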